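An intense Fe K pre-edge does not by itself show that a diiron(IV) intermediate has an open core with a terminal oxo. In TD-DFT calculations, an asymmetric closed bis-μ-oxo core with a terminal hydroxide and no terminal oxo gives about four times the area of a symmetric one with terminal water, within the range of open cores. Closed cores with one oxo and one carboxylate-oxygen bridge are also intense when they carry a terminal hydroxide or oxo. Comparing only with a symmetric reference therefore dismisses closed cores too early.

The fourfold gain rests on one computed high-spin model of soluble methane monooxygenase, which other data exclude for that enzyme. Its size isn't established for measured spectra, other ligand sets or other spin states.

Pre-edges gain intensity through 3d–4p mixing. Uneven bridges with short, covalent Fe–O bonds are a possible explanation for this gain, but the short terminal Fe–OH bond may supply much of it. Either way, a large area tells you only that at least one iron is far from centrosymmetric.

Build symmetric closed, asymmetric closed and open candidates in the protein, varying the bridges and terminal protonation. Include an asymmetric closed core with a terminal hydroxide. Use one calibration against known complexes, and allow at least 10% error in area. If closed and open candidates both match the observed area, area cannot decide. An area far too small or too large counts against that candidate only. Then compare the following, recalculating the ranges for your own system.

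1. Check the Fe–Fe distance against EXAFS. In this enzyme, calculated closed cores lie near 2.8–3.0 Å and open cores at 3.2 Å or more. Even good models can miss by about 0.2 Å, so a borderline distance settles little.

2. Simulate Mössbauer spectra with both calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting. One narrow doublet argues against asymmetric closed cores, whose shifts differ widely. Check its position too, because equivalence alone does not give topology: a symmetric closed core has equivalent irons, and some open cores do not.

3. Compare pre-edge shape and intensity-weighted energy, though most candidates in this enzyme have similar energies.

4. Compare calculated vibrations and oxygen isotope shifts with resonance Raman data. These can favor a different candidate, so report any misfit.

Favor the candidate that best fits the pre-edge, distance and Mössbauer data together. An intense pre-edge, a long Fe–Fe distance and similar irons jointly support an open core without proving it. With only a large area, leave the topology unassigned.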